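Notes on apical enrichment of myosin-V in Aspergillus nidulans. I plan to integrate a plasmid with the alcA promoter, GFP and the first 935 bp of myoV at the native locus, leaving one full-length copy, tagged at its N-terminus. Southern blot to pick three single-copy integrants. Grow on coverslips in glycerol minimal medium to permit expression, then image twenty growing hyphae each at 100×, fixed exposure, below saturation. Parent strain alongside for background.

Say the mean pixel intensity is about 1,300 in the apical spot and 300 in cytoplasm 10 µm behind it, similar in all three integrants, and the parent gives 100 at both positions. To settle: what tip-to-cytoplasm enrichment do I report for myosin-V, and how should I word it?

The parent's 100 counts are camera offset and autofluorescence, so they come off both readings. That leaves 1,200 at the tip and 200 in the cytoplasm, a ratio of 6. The raw ratio of 4.3 would understate the enrichment.

Could GFP beside the motor domain disable the protein? Myosin-V generally tolerates an N-terminal tag, and a dead motor would be unlikely to gather in a tight apical spot, since it gets there by walking along actin. This is also the only full-length copy, so serious loss of function would be obvious as slow, wide hyphae beside the parent. Nothing here gives me reason to discount the localisation.

I'll calculate the corrected ratio for each hypha, average within each integrant, and give the mean and spread of the three integrants.

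The report will read: "GFP–myosin-V, expressed from the alcA promoter in glycerol medium, was enriched about sixfold in the apical spot relative to cytoplasm 10 µm behind it (background-subtracted mean intensity; three independent integrants, twenty growing hyphae each)."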